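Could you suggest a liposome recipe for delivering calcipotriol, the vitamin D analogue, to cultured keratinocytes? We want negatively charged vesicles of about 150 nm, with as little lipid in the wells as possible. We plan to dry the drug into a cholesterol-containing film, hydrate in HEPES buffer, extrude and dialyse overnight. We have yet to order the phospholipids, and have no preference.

Your drug has to lodge in the carrier's own wall and stay there through purification, which makes the wall material the important choice. Avoiding water doesn't guarantee that a molecule will fit among closely ordered chains, and whatever is left outside can be filtered or washed away.

If your membrane accommodates calcipotriol badly, you will get nearly empty vesicles of just the right diameter. You would then either underdose the keratinocytes unknowingly or need far more lipid than you want.

There is reason to suspect this from its close relative calcitriol. Prepared your way, cholesterol-containing liposomes of saturated DSPC retain about 2% of that drug, against about 60% for unsaturated DOPC, probably because DSPC packs too tightly. This holds for either charge, and size and zeta potential barely differ.

I would therefore order DOPC, with DSPG for the negative charge. The percentages may not carry over to your analogue, so begin with a small batch at about 50 µg of drug per mg of lipid. Measure both by reversed-phase chromatography before extrusion and after dialysis, allowing for volume changes. Drug recovery far below lipid recovery would indicate poor loading. Set your doses from the final measured concentration.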